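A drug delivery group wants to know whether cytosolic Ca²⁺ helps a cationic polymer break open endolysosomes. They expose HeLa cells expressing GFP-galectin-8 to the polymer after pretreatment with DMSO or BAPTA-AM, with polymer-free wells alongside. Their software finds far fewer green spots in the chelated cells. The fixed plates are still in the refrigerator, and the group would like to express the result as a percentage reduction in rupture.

Start from what produces a spot. If R compartments rupture and a fraction f attract the reporter, the background-corrected signal is S = Rf. Hence

S(BAPTA)/S(DMSO) = [R(BAPTA)/R(DMSO)] × [f(BAPTA)/f(DMSO)].

The spot ratio equals the rupture ratio only when the last factor is one. For galectin-8 it can approach zero, because recruitment can itself need local Ca²⁺ leakage. That behaviour is known in macrophage phagosomes but is not established for polymers or overexpressed reporters, so it needs checking here.

Immunostain the plates for endogenous galectin-3, whose recruitment withstands chelation, and for LAMP1. Detect galectin-3 without reference to GFP, and confirm a clear, unsaturated response in DMSO. Within each pretreatment, subtract the mean number of galectin-3-positive compartments per cell without polymer from the mean with polymer. Compare these differences within independent experiments, adding equimolar EGTA-AM as a slower chelator in repeats.

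Separately, the share of galectin-3-positive compartments bearing GFP tracks f. If it collapses while galectin-3 persists, suspect lost recruitment. If both counts fall, confirm protection by preloaded dextran release. Use that assay for small lesions too, since galectin-3 favours extensive ones.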